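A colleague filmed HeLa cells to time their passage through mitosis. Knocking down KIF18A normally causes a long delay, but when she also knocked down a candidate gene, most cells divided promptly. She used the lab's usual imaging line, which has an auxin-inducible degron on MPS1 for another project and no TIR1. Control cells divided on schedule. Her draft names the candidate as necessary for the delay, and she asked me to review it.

The claim is premature, because MPS1 sustains this delay. A degron can cut a protein's abundance about tenfold without auxin or TIR1, although many tags are harmless. The remainder may support ordinary mitosis yet fail to hold an arrest, so using one line throughout cancels nothing. She should blot tagged and parental cells with an antibody against MPS1 itself, then film control, single and double knockdowns in both lines. If the tag alone shortens the KIF18A delay, it is a suppressor. The candidate earns credit if its rescue persists in untagged cells.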